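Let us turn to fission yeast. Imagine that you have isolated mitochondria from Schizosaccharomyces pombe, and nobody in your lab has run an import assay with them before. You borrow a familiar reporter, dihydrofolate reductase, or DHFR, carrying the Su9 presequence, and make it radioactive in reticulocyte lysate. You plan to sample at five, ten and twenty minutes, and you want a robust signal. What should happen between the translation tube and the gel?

Transfer the precursor directly to the mitochondria, still in the lysate that made it. Many of you will want to precipitate it with ammonium sulfate and dissolve it in 8 M urea, reasoning that DHFR must unfold to get in. That can help a weak presequence such as Atp5. With strong ones, such as Su9 and Oxa1, it can leave you with less import. Why? The lysate probably supplies targeting factors, and you have just stripped them off. Oxa1, for instance, binds TOMM34, which discourages aggregation and assists delivery. We know less about Su9's partners.

So get your mitochondria ready first. Take roughly 50 µg per sample, with surface receptors intact, and warm them for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Only then add the undiluted lysate, mixing as you do. One percent by volume is enough for analysis. For maximum loading, titrate lysate and mitochondria until you reach a plateau.

At each time point, dilute a sample tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Give it 100 µg/ml proteinase K for 30 minutes on ice, stop the protease, and run your gel. Always include a reaction without membrane potential, because folded DHFR can survive digestion on the outside.

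To get efficiency, divide protected mature signal by input precursor signal, then multiply by the ratio of precursor to mature methionines. If import disappoints, spin some diluted precursor without mitochondria at 30,000g for 15 minutes and look for label in the pellet.

Remember that this advice rests on a few DHFR fusions in budding yeast, and we cannot say whether precipitation or urea is responsible. In your organism, divide one translation, denature half, and import both at your chosen times and temperature. Judge by absolute protected signal, which also counts precipitation losses, and adopt urea only if it wins.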